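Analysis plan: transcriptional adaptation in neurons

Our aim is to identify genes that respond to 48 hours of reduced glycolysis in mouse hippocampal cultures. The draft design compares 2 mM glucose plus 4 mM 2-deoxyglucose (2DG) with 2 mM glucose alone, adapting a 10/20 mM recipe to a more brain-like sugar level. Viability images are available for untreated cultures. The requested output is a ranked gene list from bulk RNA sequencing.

Survival will be checked before sequencing, because death responses could dominate the ranking. At an unchanged 1:2 ratio, lowering glucose can increase death, even at levels tolerated alone. We will test 10/20, 5/10 and 2/4 mM against matching glucose-only and glucose-plus-mannitol controls, scoring propidium iodide-positive over Hoechst-positive nuclei at 48 and 72 hours in independent preparations. We expect 10/20 mM to be safest, although thresholds are poorly established. Only a mixture showing no excess death, and lower NADH/NAD+ at about two hours, will be sequenced against its mannitol control.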